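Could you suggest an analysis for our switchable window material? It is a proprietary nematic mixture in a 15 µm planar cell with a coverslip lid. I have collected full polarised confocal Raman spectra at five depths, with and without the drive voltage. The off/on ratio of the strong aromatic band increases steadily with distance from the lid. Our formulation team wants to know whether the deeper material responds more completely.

Your first job is to find a band of the mixture that is insensitive to polarisation. Driving a nematic alters its refractive index and therefore the position and shape of the focal volume. That changes the signal unevenly with depth, so your trend could arise even if every layer responded equally.

Fill an untwisted cell with uniformly aligned mixture and record spectra while rotating the laser polarisation. Choose a band that holds steady while the aromatic band oscillates. In 5CB, 625 cm⁻¹ serves this purpose, but do not assume that it transfers to your formulation.

Next, divide the aromatic intensity S by the reference intensity N within every spectrum. Plot R = (S_off/N_off)/(S_on/N_on) against depth, with uncertainties that include the noise in both bands. Tell the team that deeper material responds more only if the rise persists in R.

Experience with this correction is narrow, so plot N_off/N_on too, which measures the optical contribution in your own window. If no band passes the rotation test, report that these ratios cannot establish a depth difference in response.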